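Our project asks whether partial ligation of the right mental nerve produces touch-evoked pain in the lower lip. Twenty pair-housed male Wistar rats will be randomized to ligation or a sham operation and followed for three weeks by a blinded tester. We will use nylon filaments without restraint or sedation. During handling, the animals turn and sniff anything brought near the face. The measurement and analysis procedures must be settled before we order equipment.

We will occupy the rats with food and order filaments of 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Eating animals usually withdraw somewhere near 16–32 g, so an ordinary 15 g paw series would leave many thresholds unmeasured.

1. For roughly 12 days, each rat will learn to stand up and nibble a hand-held sweet biscuit without pausing. Snatching looks like a response and will immediately cost it the biscuit. Submissive animals may keep their companion nearby.
2. Three baselines must fall within our range. We anticipate losing about one rat in twenty to food refusal or persistent responses at 1.6 g.
3. Subject to ethical approval, morning home-cage sessions will follow an overnight fast, with food returned afterwards. Fasting and rewards will never vary, and postoperative day one will be omitted.
4. Starting with 8 g, the tester will just bend the filament at right angles to the lip, off the midline, during eating. Only a flinch or rapid retreat counts. Leisurely turning or sniffing does not, and ambiguous trials will be redone.
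5. A response calls for the next weaker filament, and no response for the next stronger, until each side has six results around threshold. Complete nonresponders receive a flagged 40 g.
6. We will compute grams as 10^(X + 0.20k), using the final force's log10 for X and Dixon's tabulated k. Alternatively, we will take the midpoint of a cumulative normal fitted on log force with its standard deviation fixed at 0.20.

Hypersensitivity will require a right-side decline from baseline exceeding any in shams. Asymmetry alone is insufficient, because the untouched side can climb after nerve surgery. That drift is thinly documented, mainly after constriction, and its cause is unknown, so we will graph each side.

Because ligation may leave mechanical sensitivity unchanged, we will also time grooming for a minute after swabbing fed, resting rats' chins with ethyl chloride, more often than weekly.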